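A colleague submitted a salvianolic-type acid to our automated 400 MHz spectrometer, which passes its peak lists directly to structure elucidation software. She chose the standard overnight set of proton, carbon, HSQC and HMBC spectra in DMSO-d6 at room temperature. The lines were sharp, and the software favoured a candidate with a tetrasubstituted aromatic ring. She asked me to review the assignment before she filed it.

The software received only a minimum C–H count. In these acids, aromatic and oxymethine signals can broaden away while their neighbours stay sharp, making rings look too substituted. Their carbons can vanish too. She should add a few microlitres of D2O, resubmit the tube and count any new peaks. If signals are still missing against the high-resolution MS formula, she should run HSQC and HMBC warm, starting near 328 K, before ranking candidates again. Documented examples are few, but overlaying her two proton spectra will show whether anything emerges.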